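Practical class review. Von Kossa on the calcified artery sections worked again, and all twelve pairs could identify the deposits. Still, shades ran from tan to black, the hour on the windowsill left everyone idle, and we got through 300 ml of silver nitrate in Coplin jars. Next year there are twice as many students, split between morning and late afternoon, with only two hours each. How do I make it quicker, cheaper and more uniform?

I'd replace the windowsill with a lamp and the Coplin jars with drops. Variable daylight probably caused the range of shades, and would be worse by late afternoon.

1. Supply dewaxed sections of equal thickness in distilled water, since tap water precipitates silver.
2. Have students blot around the section, ring it with a hydrophobic pen and add about 200 µl of 1% silver nitrate. For 24 pairs with two slides each, that is about 10 ml, so make 20 ml and store it dark.
3. Expose the slides flat in a damp tray under an enclosed 365 nm UV lamp, at a fixed distance, for about 10 to 20 minutes. Students can study a finished slide meanwhile.
4. Rinse in distilled water, treat with 5% sodium thiosulfate for 3 minutes, and wash.
5. Counterstain with nuclear fast red for 5 minutes, rinse, dehydrate, clear and mount.

That should take about an hour. Beforehand, try 5, 10, 20 and 30 minutes on spare sections and choose the shortest exposure that gives solid black, checking the tray's corners too.

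Without UV, a bright lamp works, but may need 30 to 60 minutes. Alternatively, follow 10 to 20 minutes in silver with thorough distilled rinses and about 2 minutes in photographic developer, before the thiosulfate. Provide gloves and eye protection, and collect the silver waste.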